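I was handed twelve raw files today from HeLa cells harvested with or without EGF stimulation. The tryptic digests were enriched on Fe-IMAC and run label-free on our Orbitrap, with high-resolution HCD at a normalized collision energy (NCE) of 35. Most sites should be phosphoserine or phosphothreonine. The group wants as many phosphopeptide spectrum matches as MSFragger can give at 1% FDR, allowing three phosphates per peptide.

The energy decides my setup. At NCE 35 most phosphates fall off, so a variable modification predicts fragments that are largely missing. I am tempted to combine it with labile mass offsets to cover everything, but intact-phosphate candidates add little evidence. Offsets alone should give roughly 15% more matches than that hybrid, which only catches up near NCE 25. Even triply phosphorylated peptides need only a summed offset, since their stripped fragments identify the sequence.

I will remove variable phosphate, enable labile mode and enter offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y. Delta mass localization goes on, with a fragment remainder of −18.01056. Diagnostic and peptide remainder ions stay empty. Neutral loss removal stays on, because water loss mimics the remainder.

Then I will report shifts as variable modifications, run Percolator and filter to 1% FDR. The search cannot place multiple sites, so I need PTMProphet in lability mode, without the phosphoric acid neutral loss. The margin rests on limited evidence, so I will check one file both ways.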